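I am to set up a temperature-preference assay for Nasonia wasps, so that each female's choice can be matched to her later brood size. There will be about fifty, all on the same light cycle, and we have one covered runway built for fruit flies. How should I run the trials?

These animals must take turns, so whatever duration I pick gets multiplied by fifty. A generous allowance feels safe, but it spreads measurements over hours during which the trait itself may change.

Borrowing the half hour used for groups of flies would cost 25 hours before handling. Flies choose warmer spots later in their day. If wasps also shift, testing time could mask a link with brood size.

Single Drosophila need only about three minutes to settle, and one reading then does much the same job as a far longer trial. With no known explanation, I can't assume that for wasps. I'll compare 3, 10 and 20 minutes on about a dozen each, interleaved at matched hours, watching for animals immobilised at the cold end. Then I'll take one reading per female at the earliest stable time. If that is three minutes, with one or two for handling, I can test 24–30 in each fixed two-hour afternoon window.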